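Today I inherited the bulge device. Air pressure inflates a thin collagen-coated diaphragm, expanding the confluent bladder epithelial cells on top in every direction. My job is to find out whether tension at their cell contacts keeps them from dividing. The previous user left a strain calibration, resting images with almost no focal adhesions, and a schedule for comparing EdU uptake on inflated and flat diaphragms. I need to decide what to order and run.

Although the geometry is a dome, force still enters these cells through their matrix attachments. That could switch on focal adhesion kinase (FAK) and stimulate division enough to cover up any slowing from junctions. The resting images cannot tell me what FAK does during inflation, so the inherited schedule could give me a false negative.

I will order PF-573228 and try 10 µM, beginning two hours before inflation and never washing it out. Spare diaphragms will show whether inflation raises basal FAK Tyr925 phosphorylation, and how little drug blocks that while leaving cells attached and cycling.

I need flat and inflated pairs for vehicle, drug alone, drug with control siRNA, and drug with α-catenin siRNA. I will hold pressure for eight hours, with EdU during the last two, and compare log(inflated fraction/flat fraction) over at least four independent runs.

Masking would put that value near zero with vehicle, below zero with drug, and back near zero when α-catenin is also depleted. Other groups' experience is mixed, so I must test this pattern here and confirm it by blocking FAK another way.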